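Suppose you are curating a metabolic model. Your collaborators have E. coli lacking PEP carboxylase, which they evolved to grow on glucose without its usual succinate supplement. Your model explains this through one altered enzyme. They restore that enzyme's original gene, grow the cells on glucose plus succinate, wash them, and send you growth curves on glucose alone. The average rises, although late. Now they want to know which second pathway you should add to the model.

Before you add a reaction, ask which cells grew. The revertant keeps its other adaptations and may be one mutation from using glucose well again. A starter containing glucose can favor that mutant even with succinate present, and washing will not remove it. Your second pathway could simply be the first one, reopened.

So ask for a repeat with no glucose in the plates or starters. Keep the succinate, and feed glycolysis by another route, perhaps with xylose. I cannot promise that xylose will work, since it may reward the same bypass. Have them compare candidates for growth of both strains, an intact parental phenotype and the least escape.

They should then grow about eight verified colonies separately, wash three times, and inoculate glucose medium at OD600 0.01, alongside parental and supplemented controls. Inspect each curve for five days or more. Wherever growth appears, sequence the whole reverted gene, and if that is unchanged, retest isolates and sequence their genomes.

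Uniform growth without new mutations gives you reason to revise the model. If viable revertants stay flat while the parent grows, you need no second pathway.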